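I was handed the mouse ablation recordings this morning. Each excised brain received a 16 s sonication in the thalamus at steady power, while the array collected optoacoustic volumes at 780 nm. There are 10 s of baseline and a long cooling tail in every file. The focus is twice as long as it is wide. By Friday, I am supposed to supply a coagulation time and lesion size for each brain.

My first instinct is to look for an accelerating rise, but that assumes the light supply stays constant. Coagulation increases scattering and probably shades the core, so it can fade while its neighbors stay bright. What I need is a rise that breaks off during heating.

I'll normalize voxels to their baseline medians as (S − B)/B and drop those that fall from the outset, keeping the ones that peak first. Then I'll average in 0.25 mm shells of r = √(x² + y² + (z/2)²), with z along the beam. The innermost turnover is my probable onset, though I can't verify it independently.

The cooling tail must go, or merely warmed tissue would turn downward too. I'll fit A(1 − exp(−t/τ)) over the 16 s and flag interrupted rises that cleared noise and have R² < 0.95. The last flagged shell's two radii give a volume range through V = (8/3)πr³.

Not every lab sees this behavior, so I need flat unsonicated regions and stained sections to check both the pattern and my cutoff.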